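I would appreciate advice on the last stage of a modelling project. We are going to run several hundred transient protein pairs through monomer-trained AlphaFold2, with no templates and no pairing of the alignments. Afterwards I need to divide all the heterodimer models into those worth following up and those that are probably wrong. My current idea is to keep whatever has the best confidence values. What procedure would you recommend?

I would make the cut on interface energy, calculated after a constrained relaxation. In a pool like yours, expect it to rank an incorrect model above a near-native one about a third as often as pTM or interface pLDDT would. Those two perform similarly, and interface PAE is no real improvement. Whole-model pLDDT is particularly unhelpful, since most bad models consist of properly folded chains in the wrong arrangement.

First, relax all the models with Rosetta FastRelax. Apply coordinate constraints to the backbone and side chains so that they stay near the prediction, and switch off constraint ramping. Let the packer use the input side chains and extra rotamers (-ex1 and -ex2), and enable hydrogen optimisation and His/Asn/Gln flips.

Second, give the relaxed structures to InterfaceAnalyzer with the REF15 score function. Sort on cross-interface binding energy, with the most negative value at the top. If you already have IRAD or ZRANK2 installed, either does about as well for this purpose.

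Third, verify the benefit in your own hands, because findings vary from one lab to another. Choose about 20–30 complexes that resemble your targets and have experimental structures. Predict and score them exactly as above, and grade each model by CAPRI criteria. Calculate the ROC AUC for medium or high versus incorrect models using energy, interface area, interface pLDDT and pTM. For the last-but-one, average over residues within 4 Å of the partner chain, assigning zero when there are none. Get intervals by resampling complexes, keeping each one's models together.

Fourth, test your cutoff on those same complexes. Begin at −16 Rosetta units or below, or −128 for IRAD. If a confidence score proves adequate, begin with pTM above 0.8 or interface pLDDT above 84.

Passing supports a pose without showing that the proteins bind. Choose your follow-up models by energy, unless the third step shows that a simpler score clearly equals it.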